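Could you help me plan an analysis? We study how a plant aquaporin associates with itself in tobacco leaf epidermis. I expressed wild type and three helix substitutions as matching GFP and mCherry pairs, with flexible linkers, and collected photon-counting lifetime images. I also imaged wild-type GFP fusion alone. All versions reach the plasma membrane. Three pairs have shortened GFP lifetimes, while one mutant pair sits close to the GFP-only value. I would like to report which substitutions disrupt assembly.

First, image each mutant's GFP fusion without mCherry. A substitution far from a flexibly linked tag can come with a donor lifetime shift as large as the FRET effect, even with normal localization and function. Your unusual mutant could have a longer baseline that FRET brings down to the wild-type value. Nobody knows how often or why such shifts occur, so you need the measurement.

1. In every session, express all four variants both as donor alone and with their matching acceptors. Add a non-interacting membrane pair to assess crowding.

2. Compare the donor-only lifetimes at the plasma membrane with identical settings. If one lies outside replicate scatter, verify the construct and record its emission spectrum. A shifted spectrum means revisiting crosstalk, detection corrections and the Förster radius.

3. Calculate E = 1 − τDA/τD, using amplitude-weighted lifetimes from that variant's paired and donor-only samples, respectively. Negative values suggest a mismatched reference.

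4. Vary the donor-to-acceptor ratio from about 1:1 to 1:40. Measure actual expression, keep surface density low, and compare with the crowding control.

5. To examine assembly size, pool membrane photons and divide each normalized paired decay by its own normalized donor-only decay. Fit this ratio as ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), where xᵢ are donor fractions and kᵢ are transfer rates. Account for the instrument response, and add components only as residuals require. The plateau estimates the fraction without detectable FRET. Per-cell averages cannot support this fit.

6. Plot the active donors' efficiency, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, against acceptor fraction. A flat trend with a growing active fraction fits dimers. A rise suggests larger assemblies if crowding is excluded, although exact stoichiometry remains model-dependent.

Confirm any disruption independently, for example by co-immunoprecipitation. Until that mutant has its own baseline, treat its association as undetermined.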